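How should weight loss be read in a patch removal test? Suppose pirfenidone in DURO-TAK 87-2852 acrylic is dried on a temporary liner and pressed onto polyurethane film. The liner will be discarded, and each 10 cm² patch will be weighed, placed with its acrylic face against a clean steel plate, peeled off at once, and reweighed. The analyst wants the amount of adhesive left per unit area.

Start from what happens during a peel. The pull passes from the backing through each layer to the plate, and separation follows the path that gives way most easily. Everything on the plate's side of that path stays behind.

Brief contact with clean, dry steel adds essentially nothing to the patch, so the mass it loses is the mass it deposits:

Residue per area = (mass before − mass after) / contact area.

Next, ask whether the assembly introduces a join known to be weak. Such a join arises in pirfenidone patches when ready-cured Liveo MG 7-9850 silicone is pressed onto DURO-TAK 87-2852. That silicone stays behind on peeling, so its weight would enter the numerator. Those patches need the silicone spread as a liquid and cured on the acrylic, at over 10 mg/cm² for a 20-minute cure at 80 °C.

Here the acrylic itself touches the plate, and there is no silicone adhesive layer. The only internal join is between acrylic and polyurethane, for which pressing is the right process. Assemble the patches as planned and divide each weight loss by 10 cm².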